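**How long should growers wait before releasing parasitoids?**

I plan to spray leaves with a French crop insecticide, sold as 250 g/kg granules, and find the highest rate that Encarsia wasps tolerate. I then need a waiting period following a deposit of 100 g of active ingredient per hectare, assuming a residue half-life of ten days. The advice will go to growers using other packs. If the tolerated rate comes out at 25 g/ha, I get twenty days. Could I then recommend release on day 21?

Have your granules assayed before you set the test rates. Measured contents of crop insecticides and fungicides sold in France run from around a quarter under the declared value to around 40% over it. Any real gap enters every rate, unseen by your balance or sprayer calibration.

Your waiting period is 10 × log₂(100 ÷ tolerated rate) days. If the pack is a quarter weak, your supposed 25 g/ha is really about 19, and the wait becomes about 24 days. Day 21 would be too early. If it is 40% strong, about 15 days would do.

Here is the procedure.

1. Mix the whole pack well, take three portions and dilute each separately.
2. Have them analysed by chromatography against a certified standard. Include a portion with a known amount of active ingredient added, to see how much the assay recovers.
3. Examine recovery and agreement among the three. If either is poor, sort out the sampling or analysis and repeat it. An apparent gap could come from the measurement as well as from the pack.
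4. Keep 250 g/kg if the result agrees within assay uncertainty. If it doesn't, adopt the measured content and publish both figures.
5. Weigh out 1000 × R × V ÷ (D × C) grams, where R is the target rate in g/ha, V the batch volume in litres, D the spray deposit in L/ha and C the content in g/kg. For 25 g/ha, 0.5 L and 200 L/ha, that means 0.250 g at 250 g/kg, or about 0.313 g at 200 g/kg.

If you have no access to an assay, start by asking the supplier for the lot's certificate of analysis, and describe your rates as nominal. Otherwise, send off the samples now and choose the release day from the rates based on the checked content.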